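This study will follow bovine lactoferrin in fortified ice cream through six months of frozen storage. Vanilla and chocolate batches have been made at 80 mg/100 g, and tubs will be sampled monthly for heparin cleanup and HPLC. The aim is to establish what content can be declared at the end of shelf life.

Because external calibration ignores preparation losses, we will first determine each flavour's spike recovery, 100 × (spiked − unspiked) / added, using two warm pH 8 phosphate extractions. This buffer is often adequate, though laboratories report unexplained differences for partially hydrolysed formula.

Recovery under 90% will trigger a change to phosphate combining 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 at pH 6.0, as higher pH reduces its effectiveness. Being below 100 mg/100 g, samples will receive two or three extractions. This single-laboratory recipe will require its own spike validation.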